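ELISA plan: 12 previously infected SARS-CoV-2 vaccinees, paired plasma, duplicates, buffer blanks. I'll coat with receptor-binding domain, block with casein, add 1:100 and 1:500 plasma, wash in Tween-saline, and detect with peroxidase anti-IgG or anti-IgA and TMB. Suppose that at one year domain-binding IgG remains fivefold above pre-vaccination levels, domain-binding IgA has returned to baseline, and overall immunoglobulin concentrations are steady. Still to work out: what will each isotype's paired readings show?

Indirect ELISA was developed for serum and plasma, so your material suits it. It does assume that background is comparable between samples, that coated antigen is plentiful enough for antibodies to bind independently, and that colour still rises with bound antibody. Buffer blanks won't capture nonspecific plasma binding, but pairing within donors, with steady total immunoglobulin, should keep that contribution similar at both visits.

Antigen excess deserves more thought, because infection plus vaccination produces abundant, high-affinity IgG that could crowd out IgA and make an unchanged level appear to fall. That would require IgG to occupy much of the accessible coating. As a rough estimate, 10 to 50 µg/mL of specific IgG at 1:100 delivers 0.07 to 0.3 pmol in 100 µL, while a typical 100 to 200 ng coat offers 3 to 7 pmol of domain. Even if only part of that adsorbs in a usable form, substantial masking should be limited to the strongest responders, and the IgG load is five times lower at 1:500. An IgA drop seen at 1:100 but not at 1:500 would flag it.

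The colour reaction is likely to reach its ceiling well before the antigen runs out. Those IgG concentrations can give near-maximal TMB signals, especially at 1:100, which would compress the difference within a pair. Any samples still at the ceiling at 1:500 will need further dilution.

You should see IgG readings clearly higher at one year than before vaccination, usually with better separation at 1:500, and IgA readings about equal to each donor's pre-vaccination value. The IgG absorbance ratio will probably be less than five, so use a reference plasma dilution curve to recover the fold change. Baseline IgA may well sit above the buffer blank, since these donors had already been infected.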